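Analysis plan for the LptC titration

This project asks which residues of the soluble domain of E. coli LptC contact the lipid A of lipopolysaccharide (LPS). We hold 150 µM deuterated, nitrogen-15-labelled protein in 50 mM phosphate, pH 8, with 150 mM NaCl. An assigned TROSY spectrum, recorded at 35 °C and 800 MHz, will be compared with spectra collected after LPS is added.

Use smooth LPS, although the expected contact is lipid A. Its O-antigen aids dispersal, whereas poorly soluble rough LPS can give a false negative even in detergent.

Add it in the sample buffer, stepping from 0.1 to about 0.8 mg/mL. At every step, divide peak intensities by their starting values, and pause if they drop broadly, since probable micelle binding can erase a domain's signals at 0.2–0.5 mg/mL. Otherwise, map shifts larger than twice their standard deviation, expecting small changes that never saturate. Few LPS preparations have been tried, so confirm that these residues cluster.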